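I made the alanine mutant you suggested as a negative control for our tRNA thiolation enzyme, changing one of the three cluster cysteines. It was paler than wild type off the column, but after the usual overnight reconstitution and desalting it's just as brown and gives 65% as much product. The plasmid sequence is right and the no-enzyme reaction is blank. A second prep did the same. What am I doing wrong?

Probably nothing. A single alanine substitution was not a dependable negative control, so that was a poor suggestion on my part. There are three explanations worth considering, likeliest first.

1. Reconstitution rebuilds the cluster. The paler protein suggests a weakened site, but two cysteines may still hold a cluster, with DTT or another small ligand replacing the third. Changing two, or preferably all three, cysteines should prevent this.
2. Iron sulfide survives desalting. It adds brown color and may supply sulfur to the reaction. A hard spin followed by anaerobic gel filtration removes much of it.
3. The assay hides a larger defect. If wild type plateaus early, a much slower mutant can reach 65%. Compare initial rates with less enzyme.

The quickest check is a short time course of wild type and mutant, each before and after reconstitution, at equal protein concentration. A mutant that only approaches wild type after reconstitution points to rescue, while a much larger gap at early times implicates the endpoint. Brown material in the gel filtration void suggests aggregates.

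I'd make the triple alanine mutant now and check that it stays soluble and folded. Meanwhile, use wild type stripped with EDTA and dithionite, then desalted, as your negative control. Confirm that the iron is gone and that reconstitution restores activity.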